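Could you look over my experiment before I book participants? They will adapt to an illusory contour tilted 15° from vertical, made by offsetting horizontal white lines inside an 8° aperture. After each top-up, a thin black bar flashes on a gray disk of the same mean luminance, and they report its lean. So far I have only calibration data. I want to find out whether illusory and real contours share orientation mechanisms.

A tilt aftereffect depends partly on how alike the adapting and test backgrounds are, even when observers ignore them. Your gray disk removes the lines, so it could hide real transfer despite the luminance match.

Draw the bar over continuous horizontal white lines, placed halfway between the inducer positions. Preserve their width, spacing and luminance, the field and the 8° aperture. Also run a version without intersections, clearing 0.5° for a 0.1° bar and jittering line ends by up to 0.3°. For comparison, keep your disk and add jittered short vertical lines, equal in total length to the cleared version. Hold mean luminance constant.

Counterbalance blocks and fit P(clockwise) = 1/(1 + exp(−a(x − b))) against orientation x. Your aftereffect is adapted minus unadapted b on the same background. Contrast matched and mismatched displays within participants, checking that the lines have not simply lowered a. Include bar-to-bar adaptation, which should remain much stronger.

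Few observers have been tested this way, so let a pilot tell you how large the gain is.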